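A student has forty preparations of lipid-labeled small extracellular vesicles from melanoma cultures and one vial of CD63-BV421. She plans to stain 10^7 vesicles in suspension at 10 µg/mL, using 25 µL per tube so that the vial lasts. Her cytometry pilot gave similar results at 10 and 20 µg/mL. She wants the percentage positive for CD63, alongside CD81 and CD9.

Start CD63 in 100 µL, and test volume and vesicle input before committing the samples.

**1. Why does her pilot not establish saturation?**

It varied only concentration. At this input, a 25 µL reaction can miss around three quarters of the CD63-positive vesicles detectable in 100 µL, and doubling the concentration may barely help. CD81 and CD9 can be unaffected, so they cannot vouch for CD63.

**2. What should she run?**

For each antibody, she should cross both volumes with 2.5–20 µg/mL and 2.5 × 10^6 to 10^7 vesicles. Incubation is 45 minutes at room temperature, mixing in the dark, with isotypes at every concentration. She should choose the cheapest condition whose percentage does not rise with more volume, more antibody or fewer vesicles. The effect has not been established across clones, so her own comparison decides.

**3. Can she still stretch the vial?**

Possibly. Nanograms used equal µg/mL times µL, so the larger reaction costs 1,000 ng. Staining 2.5 × 10^6 vesicles in 25 µL costs 250 ng and preserves both vesicle concentration and antibody per vesicle. She should adopt it only after confirming that the percentages agree.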